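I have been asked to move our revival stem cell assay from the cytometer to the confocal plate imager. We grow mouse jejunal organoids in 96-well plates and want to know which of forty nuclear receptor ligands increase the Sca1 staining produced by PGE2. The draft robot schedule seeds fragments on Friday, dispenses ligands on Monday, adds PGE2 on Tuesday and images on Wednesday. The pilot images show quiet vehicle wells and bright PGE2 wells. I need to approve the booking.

I should move seeding to Monday and dispense ligands on Tuesday, one day after plating. Fresh fragments activate YAP by themselves for roughly 72 hours, and the weekend would use that period up. A ligand that only prolongs YAP activity could then look inert on any instrument. Those bright pilot wells cannot reassure me, since PGE2 also works in older cultures.

On Wednesday I will refresh ligand or vehicle, with or without 500 nM PGE2, using less if the response saturates. On Thursday I will image the Sca1+ percentage of live cells. For each independent culture, my score is (combination − PGE2) − (ligand − vehicle), and consistently positive scores mean more than additive effects. Controls of the same age account for the higher background.

Every plate gets 500 µM melatonin as a reference enhancer. Hits get Clu measurements and a death stain.

The timing evidence rests on that one compound at a high dose. Before booking, I will stain untreated wells for nuclear YAP daily through Day 4 and check that dispensing precedes its decline.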